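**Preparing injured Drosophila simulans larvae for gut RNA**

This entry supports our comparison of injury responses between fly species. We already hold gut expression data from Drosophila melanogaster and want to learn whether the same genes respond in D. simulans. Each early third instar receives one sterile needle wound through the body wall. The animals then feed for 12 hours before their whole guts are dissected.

Make the puncture under mineral oil, and chill the larvae in it for ten minutes. In PBS, body pressure regularly drives gut and fat body out, even with a sharp needle.

1. Run a small pilot in both oil and PBS, recording extrusion after chilling and next-day survival. The evidence is bench observation, and its transfer to this species needs checking.
2. Pipette 50 µL of oil onto about eight stacked parafilm sheets, which cushion the needle.
3. Submerge rinsed larvae, because the oil must cover the wound site.
4. Pierce abdominal segment 7 or 8 laterally with a roughly 1 µm tungsten tip, keeping wounds small and comparable.
5. Leave the larvae in oil on ice for ten minutes. Cold probably quiets contractions while sealing starts.
6. Give unwounded controls the same hold, so that handling is not mistaken for injury. Treat both species alike for the same reason.
7. Remove larvae with escaped tissue, since their organs are compromised, and move the others to fresh food.
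8. Dissect wounded larvae only if a melanized clot confirms the puncture.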